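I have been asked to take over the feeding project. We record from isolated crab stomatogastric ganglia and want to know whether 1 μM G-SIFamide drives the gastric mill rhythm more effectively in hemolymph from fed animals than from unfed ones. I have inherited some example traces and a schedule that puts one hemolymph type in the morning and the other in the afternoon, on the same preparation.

A quick analysis would blame feeding state for a weak afternoon response that my morning dose had caused. Peptide in hemolymph suppresses later gastric mill activation for hours, and the surviving pyloric response would fool me into trusting the wash. Swapping the order on alternate days would just shrink any true difference.

I will therefore randomize every ganglion to fed or unfed hemolymph and apply the mixture once. I'll identify the rhythm by inferior cardiac bursts lasting at least a second, then compare rhythmic fractions between ganglia.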